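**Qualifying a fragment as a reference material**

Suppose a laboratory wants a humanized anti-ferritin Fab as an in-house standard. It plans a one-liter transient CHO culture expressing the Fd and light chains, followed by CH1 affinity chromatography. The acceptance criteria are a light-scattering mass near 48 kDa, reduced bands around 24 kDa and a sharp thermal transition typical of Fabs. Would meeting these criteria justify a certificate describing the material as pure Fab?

These criteria cannot establish even that Fab is the main component. Certain humanized heavy chains associate through a Fab-like interface, promoted by particular CDR2 and CDR3 residues. Transiently transfected CHO cells secrete them as stable, disulfide-linked homodimers even when light chain is co-expressed. The Fd homodimer is retained by CH1 resin and resembles Fab in overall size, reduced chain size and melting temperature. Although most antibodies form no appreciable dimer, a susceptible one can yield a mixture that satisfies the whole specification.

Pairing is established by non-reduced intact LC-MS. The analyst first calculates two values from the mature, reduced chain masses, where n is the number of disulfides in each species:

Fd–light = M(Fd) + M(light) − 2.016n Da

Fd–Fd = 2 × M(Fd) − 2.016n Da

The deconvoluted spectrum is then searched for both. An Fd–Fd signal identifies homodimer without precisely quantifying it, whereas Fd–light alone supports Fab within the detection limit. The laboratory should add the latter result to its acceptance criteria and require it before signing the certificate.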